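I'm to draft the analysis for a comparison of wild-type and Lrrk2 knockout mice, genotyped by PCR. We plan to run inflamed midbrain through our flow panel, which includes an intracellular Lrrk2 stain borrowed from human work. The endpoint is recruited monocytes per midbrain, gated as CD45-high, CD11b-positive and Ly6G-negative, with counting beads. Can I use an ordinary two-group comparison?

A borrowed detection threshold makes me pause, since weaker targets can drop beneath it and seem absent. Some hydrogenase complexes disappear from stained gels that way, probably because dilute hydrogen satisfies only the less demanding forms. Wild-type cells may likewise overlap knockouts in our Lrrk2 channel, probably because mouse cells have less protein, about one-fifth of human levels in cultured macrophages. To measure it, I'd want BAC transgenics rather than another clone.

But that could mislead me only if the channel fed into my endpoint. PCR assigns the groups, and surface markers define the cells, so a blank stain changes no count. I'll keep these mice and use an ordinary two-group comparison of bead-corrected numbers, with each animal as one replicate, noting that compensation or lower white-cell counts in knockouts could contribute to any difference.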